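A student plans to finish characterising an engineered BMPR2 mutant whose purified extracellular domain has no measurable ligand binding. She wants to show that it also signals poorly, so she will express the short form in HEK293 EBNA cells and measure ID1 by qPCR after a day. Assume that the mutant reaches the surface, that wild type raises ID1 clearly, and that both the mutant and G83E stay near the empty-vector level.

Question 1. When can this kind of assay mislead?

It can mislead when a pass in production cells is taken as proof of normal function, since the same variant may fail a reporter assay in other lines.

Question 2. Does that concern apply to her?

It does not. She is confirming a severe binding defect, which EBNA cells detect well, and her mutant fails.

Question 3. How should she finish?

She should calculate (mutant − empty vector)/(wild type − empty vector) from normalised ID1 levels and, with no additional experiment, conclude that the mutant signals poorly.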